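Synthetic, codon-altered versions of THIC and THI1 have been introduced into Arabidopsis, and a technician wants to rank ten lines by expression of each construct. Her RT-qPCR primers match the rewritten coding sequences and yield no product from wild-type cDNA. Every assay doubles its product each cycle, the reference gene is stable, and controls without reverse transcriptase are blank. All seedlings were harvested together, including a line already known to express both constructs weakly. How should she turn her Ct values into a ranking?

A qPCR signal arises from every cDNA molecule that the primers can amplify. Let T be the amount of transgenic transcript and N the amount of native transcript. The starting template is Q = T + aN, where a is 1 if the primers recognize both equally and 0 if they recognize only the transgene.

The product doubles each cycle until it reaches a threshold K, so Q × 2^Ct = K, and Q = K × 2^(−Ct). The same relation holds for the reference transcript R, with its own threshold constant. Dividing removes differences in sample input and makes Q/R proportional to 2^(−ΔCt), where ΔCt is the target Ct minus the reference Ct. Dividing again by a calibrator sample cancels the constants and gives 2^(−ΔΔCt).

What this ratio means depends on a. When a is 1, a fall in N can offset T. This apparently happens in Arabidopsis carrying extra copies of its own THIC and THI1, even though THI1 has no riboswitch. Both totals can remain near wild type while free thiamin increases more than tenfold, so those lines must be judged by transgene-specific RNA and separately measured vitamers.

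Here the primers match rewritten sequences and amplify nothing from wild type. Therefore a is 0, Q equals T, and no change in N can affect the result. The ordinary calculation applies.

1. Calculate ΔCt for each construct in each sample.
2. Subtract the mean ΔCt of the known weak line to obtain ΔΔCt. Wild type cannot be the calibrator because it has no target Ct.
3. Average across biological replicates and calculate 2^(−ΔΔCt). A ΔΔCt of −3, for example, means eight times the calibrator's expression.
4. Rank the lines separately for each construct.

These rankings answer her question about expression, and she needs no additional primers.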